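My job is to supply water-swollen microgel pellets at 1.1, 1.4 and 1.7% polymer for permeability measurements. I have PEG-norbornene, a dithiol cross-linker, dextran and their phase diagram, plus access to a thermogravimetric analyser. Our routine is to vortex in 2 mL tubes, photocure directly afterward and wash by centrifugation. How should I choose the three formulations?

The diagram tells me where this mixture would end up if left alone, and our routine never leaves it alone. A structure frozen just after stirring can retain the stirred condition, with its phases more alike than they would be at rest.

So the lamp probably catches droplets that the vortex has partly homogenized with their surroundings. If I picked three increasing PEG-rich endpoints and let total PEG fall where it might, I could deliver indistinguishable pellets, or even a series running backward.

The working rule for this process is that pellet content rises about linearly with overall PEG. I'll calibrate at 2.2, 3.5 and 5.3%, using the diagram just to choose dextran, within about 22–39%, so that every batch is safely two-phase and mostly dextran-rich. The delay before curing stays short and identical.

After washing, swelling and packing the pellets alike, I'll divide the mass lost at about 350–425 °C by the wet mass. A straight line against overall PEG, with a free intercept, lets me interpolate my targets. Finally I'll repeat the 3.5% batch on another tie-line. It should give a similar pellet, and if it does I'll make the three stocks.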